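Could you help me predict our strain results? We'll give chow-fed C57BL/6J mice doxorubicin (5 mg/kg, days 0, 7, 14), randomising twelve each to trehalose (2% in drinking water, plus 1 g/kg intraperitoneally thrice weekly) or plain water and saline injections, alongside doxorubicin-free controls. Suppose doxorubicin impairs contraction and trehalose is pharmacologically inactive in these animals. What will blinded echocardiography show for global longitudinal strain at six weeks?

Let's start with what strain measurement relies on. Speckle tracking was developed on large human hearts beating about once a second, and it needs a clear long-axis view and enough frames to follow each contraction. Our mice run at roughly 500 beats per minute, so a clinical frame rate would miss the peak. A high-frequency rodent system at 200 to 300 frames per second gives us roughly 25 to 35 frames per beat, which is adequate. With temperature and anaesthesia kept comparable, the method transfers well.

Strain also depends on loading, so we should ask whether sweetened water could shift it without any drug action. A mouse drinking roughly 4 mL a day gets 80 mg of trehalose, or about 0.3 kcal, against a daily intake of 10 to 12 kcal. That is around 3%, and the injections add only about 0.1 kcal each. Even doubled drinking would be a small supplement, which the mice can offset by eating less chow, while their kidneys excrete the extra water. To change our answer, this would have to rescue substantial wasting or dehydration. Doxorubicin can cause both around dosing, but both arms have free access to water and receive injected fluid, and we scan four weeks after the last dose. A meaningful difference by that route is unlikely, and body weights will give us a simple check.

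So we should expect both doxorubicin groups to show impaired, less negative global longitudinal strain than the doxorubicin-free controls, with no systematic difference between trehalose and plain water. As a rough illustration, controls might sit near −20% and both treated groups near −15%, with the exact values depending on the scanner and the severity of injury.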